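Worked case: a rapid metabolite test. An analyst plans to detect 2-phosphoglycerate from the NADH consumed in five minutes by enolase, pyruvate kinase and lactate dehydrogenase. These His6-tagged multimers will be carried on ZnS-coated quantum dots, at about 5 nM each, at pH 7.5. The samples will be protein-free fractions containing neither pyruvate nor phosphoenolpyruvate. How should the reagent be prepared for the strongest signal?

Background from downstream metabolites would ordinarily be the first concern, but these samples lack them. The less obvious issue is that a relay is being built from parts that fasten themselves in place. Without freedom to move afterwards, their positions probably depend on the sequence in which they were introduced.

Here the enzymes bridge the dots, and signal appears only after two intermediates have found their next enzyme. An unfavourable arrangement would reduce the five-minute response, so dilute samples might be scored as empty.

Loading in pathway order can give more flux than a premix, and loading in reverse can give less. Because laboratories disagree about the benefit, the analyst must verify it. She should add enolase to the buffered dots, kinase 10 minutes later, and dehydrogenase 10 minutes after that, mixing gently. She should also make a version in which a third of the dots precedes each enzyme, with the same pauses, as this can be faster still. After equal final incubations, she compares both with premixed and particle-free reagents, in unshaken triplicates at identical enzyme concentrations, and selects the quickest.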